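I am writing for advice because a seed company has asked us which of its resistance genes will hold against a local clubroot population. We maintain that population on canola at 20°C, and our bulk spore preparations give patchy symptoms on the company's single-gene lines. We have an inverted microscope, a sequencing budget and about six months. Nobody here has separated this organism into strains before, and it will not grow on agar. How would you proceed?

Start each isolate from one intact, washed host cell and use all its spores. The customary single-spore route fails in the great majority of attempts, whereas a cell's contents usually establish. Thousands of spores sound like a mixture, yet the resulting isolate is generally nearly pure. One genotype probably dominates each cell, and seedling infection may narrow diversity further.

1. Harvest fresh galls from susceptible canola at about five weeks, when sections show densely packed, mature spores without decay. Four weeks is too early. Set aside tissue for parental DNA.
2. Chop the remainder into protoplast buffer containing 1% cellulase and 0.5% pectolyase. Shake gently for 90 minutes in the dark at room temperature.
3. Under your microscope, collect spore-filled cells with crisp edges. They retain their original shape. Discard leaking cells and any with internal boundaries, which indicate several cells.
4. Move each through clean water drops until you see no loose spores.
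5. Release its contents by gently vortexing with small beads in 100 µL of water for about 12 minutes.
6. Put that suspension on three six-day-old susceptible seedlings sharing a pot, and collect galls after five weeks.
7. Screen every isolate with SNP markers that show both alleles in the parent, because an occasional one stays mixed.
8. Sequence purified spores from parent and isolates to about 40× or more. Apply identical filters that retain mixed calls, such as depth of at least 10 and minor-allele frequency of at least 5%. Divide mixed SNPs by all called SNPs. Accept about 1% or less, and otherwise re-isolate.
9. Test several accepted isolates per gall on the company's lines. One gall can hold several races, and the bulk reaction may match none.

Report the isolates as nearly pure, since rare genotypes can escape detection. The method rests on one laboratory's work with Canadian strains in fresh, chamber-grown canola galls, so your own purity checks matter.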